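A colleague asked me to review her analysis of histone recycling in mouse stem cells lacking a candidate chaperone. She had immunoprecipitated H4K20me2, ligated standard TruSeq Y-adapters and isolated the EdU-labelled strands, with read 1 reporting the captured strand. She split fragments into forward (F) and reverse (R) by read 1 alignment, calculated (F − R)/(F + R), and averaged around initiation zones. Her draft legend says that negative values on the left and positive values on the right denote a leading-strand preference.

Her formula and legend are right. The first thing I look for in a SCAR-seq analysis is the adapter, because libraries made with IDT xGen UDI-UMI adapters are reported to read out the complement of the nascent strand. Those need (R − F)/(R + F), or leading and lagging trade places. Counting by read 2, or sequencing the parental strand, would also reverse the orientation.

None of that applies here. She used TruSeq adapters, captured the labelled strand and counted by read 1, which matches it. Her F therefore represents nascent forward fragments. To the right of an initiation zone, forks mostly travel rightwards and make the forward strand by leading-strand synthesis. To the left, the leading strand is the reverse one. A leading-strand preference thus runs from negative to positive, just as she wrote, and multiplying by −1 would introduce an error.

I told her to keep (F − R)/(F + R), leave the legend alone and go on to compare the knockout with wild type.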